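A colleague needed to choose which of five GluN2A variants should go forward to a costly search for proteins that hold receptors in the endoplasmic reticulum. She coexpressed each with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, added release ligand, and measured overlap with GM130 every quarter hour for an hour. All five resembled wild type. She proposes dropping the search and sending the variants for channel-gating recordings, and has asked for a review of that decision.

Measure surface delivery 60 minutes after release before dropping anything. Normally exported GluN1/GluN2A tends not to collect in the GM130 compartment, so retained variants can match wild type there. Label unpermeabilized cells with anti-mNeonGreen, divide background-subtracted staining by each cell's native green fluorescence, and normalize to released wild type, including no-ligand controls. Variants with reduced delivery remain candidates for the search. Because reports on this Golgi behavior are mixed, verify it locally: wild type should surface despite flat overlap, while GluN1/GluN3A should show Golgi enrichment at 30 minutes.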